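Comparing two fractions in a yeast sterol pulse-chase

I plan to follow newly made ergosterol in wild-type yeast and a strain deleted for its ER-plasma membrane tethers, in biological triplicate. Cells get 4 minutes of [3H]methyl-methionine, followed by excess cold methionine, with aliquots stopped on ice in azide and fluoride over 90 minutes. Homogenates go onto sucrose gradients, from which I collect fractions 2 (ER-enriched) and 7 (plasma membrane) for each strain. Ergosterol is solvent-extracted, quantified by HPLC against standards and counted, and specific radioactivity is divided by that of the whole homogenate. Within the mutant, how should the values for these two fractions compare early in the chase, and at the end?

I start with where the label enters. Methionine supplies the C-24 methyl group through S-adenosylmethionine, and ergosterol synthesis is completed in the ER. HPLC separates the product from labelled precursors, so I am following new ergosterol as it leaves a small ER pool and mixes with the much larger, initially unlabelled plasma membrane pool.

Could losing the tethers change what the fractions contain? Cortical ER retracts in such a mutant, and altered lipid composition could shift membrane densities. But specific radioactivity is independent of recovery, and less attached ER should, if anything, make fraction 7 cleaner. Plasma membrane contaminating fraction 2 matters more, because its abundant cold ergosterol would dilute the early signal. That could shrink the gap, but erasing it would require the two fractions to draw their ergosterol from nearly the same mixture of membranes. This is unlikely for such well-separated fractions, although I would blot ER and plasma membrane markers before comparing absolute values between strains.

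I also wonder whether the mutant could fail to equilibrate within 90 minutes. Exchange in wild-type yeast has a half-time of roughly 10 to 15 minutes, so it would have to slow severalfold to leave a large final gap. Soluble sterol carriers do not need stable contacts, and diffusion across a yeast cell is fast, so removing tethers need not make delivery limiting. A modest slowdown would mainly affect the intermediate points.

Within the mutant, I therefore expect fraction 2 to start well above 1 and fraction 7 below 1, perhaps 2 or more against about 0.5 as rough guides. Fraction 2 should then fall while fraction 7 rises, with both ending close to 1 by 90 minutes. That convergence would mean that new ergosterol has equilibrated between the membranes, even though the plasma membrane holds far more of it.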